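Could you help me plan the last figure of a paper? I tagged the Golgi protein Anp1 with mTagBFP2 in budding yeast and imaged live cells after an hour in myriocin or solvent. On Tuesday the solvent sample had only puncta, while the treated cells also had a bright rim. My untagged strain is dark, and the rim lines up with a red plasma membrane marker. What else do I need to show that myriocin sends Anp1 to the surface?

Many mTagBFP2 fusions to internal yeast proteins give a false plasma membrane signal, and the same strain can show it in one experiment and lack it in the next. Tuesday's difference could therefore have nothing to do with myriocin. Your dark strain excludes autofluorescence and your marker locates the rim, but a tag artifact would pass both checks.

Build Anp1-GFP with the same promoter, linker, terminus and copy number. Image it beside the blue strain, with and without myriocin, on at least three separate days. For each day, calculate the fraction of cells with a rim in all four samples.

If rims reproducibly follow treatment in the GFP strain too, you can claim relocalization. If they occur only in blue, report a probable tag artifact. Meanwhile, describe the rim as a suspected artifact and leave trafficking out of your conclusions.

The evidence for this behavior is qualitative and comes from unstressed cells, so your rim could still be real. The GFP strain is how you find out.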